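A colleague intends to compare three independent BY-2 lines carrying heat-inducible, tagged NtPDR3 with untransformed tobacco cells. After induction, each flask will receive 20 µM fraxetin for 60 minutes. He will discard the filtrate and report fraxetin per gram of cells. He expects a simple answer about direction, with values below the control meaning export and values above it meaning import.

The feeding conditions are fine, but the readout could give the wrong answer in all three lines. Within an hour, control cells turn over half the fraxetin into stored glycosides. Expect expressing cells to store roughly a fifth as much, with the balance largely present as free compound in the filtrate he means to discard. Their internal free fraxetin can nevertheless exceed the control's, for reasons that remain unknown. His rule would call that import.

The essential revision is to count parent and conjugates on both sides of the filter.

1. Run fed and unfed cells on the LC-MS to identify conjugates. Each added hexose contributes 162.053 Da.
2. Bring all cultures to the same density, heat the untransformed cells exactly like the others, and feed as planned.
3. Filter, note the filtrate volume, and freeze cells and filtrate at once.
4. Extract the cells with acidified methanol. Quantify fraxetin and conjugates in both fractions, using a glycoside standard such as fraxin.
5. Add up the moles in the cells, C, and in the medium, M. Report retention as C/(C + M).
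6. Report recovery as (C + M)/amount added, since a line that loses more compound can appear to transport it.

Lower retention with a richer medium would favour export. However, glycosylation traps fraxetin, so weaker glycosylation would lower retention too. If he has no independent evidence of direction, it is worth first comparing conjugating and hydrolysing activities in lysates. Equal activities would support export without proving it, because lysis destroys compartments. Unequal activities would call for an inactive-transporter line or a vesicle assay. Reduced coumarin secretion from silenced, iron-deficient plants would provide independent support.

He should keep the filtrate, replace his readout with total retention, and describe a decrease as probable export until it is independently confirmed.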